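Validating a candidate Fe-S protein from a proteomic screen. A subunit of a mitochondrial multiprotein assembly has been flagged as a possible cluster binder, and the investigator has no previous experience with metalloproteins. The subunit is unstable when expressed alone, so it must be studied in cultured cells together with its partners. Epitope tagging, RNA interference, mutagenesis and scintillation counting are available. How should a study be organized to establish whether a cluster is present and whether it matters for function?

I would build the study around 55Fe labeling of the intact complex, asking whether it carries iron, whether that iron depends on the candidate subunit and particular ligands, and what happens when it is lost.

1. Identify likely ligands from conservation and a predicted structure. These are usually cysteines, and some may come from a partner. Zinc sites can look very similar.

2. Tag a stable, nonligating partner, so that the bait survives depletion of the candidate. Put the tag at the C terminus to spare the import sequence, and confirm localization and assembly. Use Strep or FLAG, since His tags bind metals.

3. Establish the assay with tagged cells, a background control (untagged cells or, better, an unrelated mitochondrial protein with the same tag) and a known Fe-S protein. Start with two 15 cm dishes each and about 1 µM 55Fe-transferrin for two to three days. Lyse isolated mitochondria in mild detergent, clear at 20,000 g, and purify quickly in the cold without EDTA, since clusters can be fragile. Look for counts reproducibly severalfold above background, and normalize to input protein, blotting for recovered complex.

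4. Deplete the candidate and any other cluster-ligating subunits for about six days. Counts should fall toward background while lysate 55Fe per milligram stays level. Blot for bait and partners, since assembly may suffer too. Depleting NFS1 or ISCU is the obvious alternative, but it loads mitochondria with iron that can copurify with large complexes, so counts may rise even when the cluster is real. This varies between labs, so before relying on it, pilot three to six days of knockdown, confirming loss of SDHB or lipoylation and checking that lysate iron and control-resin counts do not rise.

5. Mutate candidate ligands individually to alanine, with a nonligand cysteine as a control. Serine sometimes still supports a cluster. Iron loss with preserved assembly is the most informative outcome.

6. Deplete the endogenous subunit and rescue with RNAi-resistant wild type or mutants at near-native levels, measuring assembly and activity in at least three independent experiments. Biogenesis knockdowns affect too many enzymes to answer the functional question. If the mutants fall apart, the site may be structural, but you cannot claim a catalytic role.

Agreement between these tests is strong evidence, although 55Fe reports only iron. Direct identification needs spectroscopy or a structure, so approach a metalloprotein lab early about anaerobic purification, UV-visible spectra and EPR.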